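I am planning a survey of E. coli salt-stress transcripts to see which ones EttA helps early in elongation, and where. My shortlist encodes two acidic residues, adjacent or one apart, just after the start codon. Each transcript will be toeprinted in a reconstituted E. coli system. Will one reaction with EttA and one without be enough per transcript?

No. In that system a true site can be blank in both reactions, as it is on aceB. Alongside buffer and 5 µM active EttA, run 5 µM of the ATPase-deficient mutant EttA-EQ2, which makes such sites visible.

EQ2 stops ribosomes at initiation too, so identify that band with thiostrepton. Repeat the three reactions on a copy with both acidic residues swapped for Asn or Gln, and count only bands missing from the copy. Screen your shortlist for a reporter response to EttA, then give each responder all six reactions.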